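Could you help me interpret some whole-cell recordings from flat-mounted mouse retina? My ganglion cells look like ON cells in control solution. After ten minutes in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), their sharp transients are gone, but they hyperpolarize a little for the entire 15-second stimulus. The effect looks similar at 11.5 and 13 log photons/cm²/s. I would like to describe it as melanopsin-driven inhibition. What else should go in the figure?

Your figure needs the same stimulus after adding 1 μM ACET, a selective GluK1 antagonist. A hyperpolarization that barely changes with brightness suggests surviving OFF input, which even apparent ON cells can have. DNQX at 40 μM probably leaves some kainate receptors on OFF bipolar cells working, so light still withdraws excitation after the transients have gone.

Show one cell through four cumulative conditions: control, L-AP4, D-AP5 with DNQX, and ACET. Extend your intensities to span 11 to 13.5 log photons/cm²/s. For each, plot the baseline-subtracted lower voltage envelope from seconds 10 to 15, and display any offset bursts separately. Include cells left equally long without ACET, since the earlier drugs might still be washing in.

If ACET specifically flattens the trace, report residual OFF signaling. Melanopsin should instead give a sluggish, lingering depolarization that grows above roughly 12 log photons/cm²/s and withstands ACET.

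Reports conflict, and array recordings of spikes can look fully blocked without ACET, so run this comparison before committing to either explanation.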